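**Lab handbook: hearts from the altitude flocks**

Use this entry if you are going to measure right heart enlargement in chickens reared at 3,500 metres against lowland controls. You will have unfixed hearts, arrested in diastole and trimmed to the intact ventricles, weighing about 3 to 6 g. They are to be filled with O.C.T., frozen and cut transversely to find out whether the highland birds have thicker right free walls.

1. Weigh the blotted heart, since its mass in grams, M, predicts stroke volume: 0.175 × M^1.05 mL.
2. Start with half that volume per ventricle, about 0.38 mL at 4 g. A whole stroke volume seems natural but can rupture the right wall at freezing.
3. Try spares first, as this fill is unconfirmed in highland chickens. Inspect the right wall before freezing and after sectioning, and try less medium if it tears.
4. When walls stay intact around clear cavities, use that fraction for both flocks, so that they are prepared alike.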